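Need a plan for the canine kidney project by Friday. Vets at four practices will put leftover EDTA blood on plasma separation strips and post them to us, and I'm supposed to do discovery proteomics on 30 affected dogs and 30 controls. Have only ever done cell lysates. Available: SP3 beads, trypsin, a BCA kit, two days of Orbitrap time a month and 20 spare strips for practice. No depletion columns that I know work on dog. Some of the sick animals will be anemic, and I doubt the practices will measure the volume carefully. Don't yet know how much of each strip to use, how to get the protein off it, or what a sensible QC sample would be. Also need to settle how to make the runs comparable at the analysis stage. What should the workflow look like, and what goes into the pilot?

I'd run undepleted plasma by SP3 and DIA, digesting equal protein amounts to handle the uncertain volumes. Expect a few hundred proteins.

- Give practices a fixed-volume pipette. Have them dry strips flat overnight, post with desiccant and record hematocrit and dates. Get cases and controls from every practice, and freeze strips at minus 80.
- If the strips are glass fiber, take one piece from 5 to 20 mm beyond the red, since the first 5 mm can be disproportionately rich in protein. Confirm this window in the pilot, as dog blood, anemia and volume may shift it.
- Extract in about 300 µL of 2% SDS, 50 mM Tris, pH 8, shaking for 30 minutes at 60 °C. Spin out the fibers and run the BCA before adding reductant.
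- Reduce and alkylate 20 µg, bind to 200 µg beads in 50% ethanol, wash with 80% and digest overnight with 1:25 trypsin.
- Inject about 500 ng on 30-minute gradients, over two sessions balanced for disease and practice. Randomize the order and inject a pooled digest every eight runs.

For the pilot, use six strips for repeatability, six for low versus normal hematocrit, four for half versus full volume and four for a week at room temperature. Cut the hematocrit and volume strips into 5 mm sections and run the BCA on each to see where recovery flattens, then pool the extracts from your chosen window. Compare with matched liquid plasma, aiming for median CVs below 20%, and freeze aliquots as your preparation QC.

Search the dog proteome in DIA-NN, log-transform, median-normalize and use limma with batch, practice and age as covariates. Avoid normalizing to albumin, which kidney disease can lower, and flag hemolyzed samples.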